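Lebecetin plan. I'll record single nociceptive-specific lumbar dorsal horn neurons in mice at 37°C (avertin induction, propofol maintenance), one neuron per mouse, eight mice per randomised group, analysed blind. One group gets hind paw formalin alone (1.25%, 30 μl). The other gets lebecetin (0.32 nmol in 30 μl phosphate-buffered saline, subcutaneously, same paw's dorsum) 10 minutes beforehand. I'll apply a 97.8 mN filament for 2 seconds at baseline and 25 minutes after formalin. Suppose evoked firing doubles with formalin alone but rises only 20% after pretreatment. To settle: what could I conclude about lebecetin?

Your pretreated mice receive an extra needle prick and 30 μl of fluid as well as lebecetin, so it's worth asking what those do by themselves. That volume visibly swells a mouse paw, but buffered isotonic saline usually causes only brief afferent activity, and you test 35 minutes later. Any lingering injury would tend to increase firing, whereas you need to explain the loss of about four-fifths of the formalin-induced rise.

The fluid could also dilute the formalin or cushion the filament. Even complete mixing with no absorption would only halve the concentration, to about 0.6%, which is still irritant, and the total dose would be unchanged. Ten minutes of dispersal makes the real dilution smaller, especially if the injection sites differ. Cushioning would matter mainly if you pressed on the bleb itself. These effects could contribute, but are unlikely to produce most of so large a difference.

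Avertin and propofol can dampen spinal responses, but both groups receive them, and the doubling with formalin alone shows that sensitisation survives your anaesthesia.

You could reasonably conclude that local lebecetin pretreatment attenuates formalin-induced mechanical hyperresponsiveness of these neurons at 25 minutes, from a 100% rise to 20%. State that the comparator was formalin alone. Giving those controls a matching saline injection would make the attribution and effect size firmer, and I'd expect the effect to remain. The result wouldn't establish the site or mechanism of action, reversal of existing sensitisation, or pain relief in awake animals.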